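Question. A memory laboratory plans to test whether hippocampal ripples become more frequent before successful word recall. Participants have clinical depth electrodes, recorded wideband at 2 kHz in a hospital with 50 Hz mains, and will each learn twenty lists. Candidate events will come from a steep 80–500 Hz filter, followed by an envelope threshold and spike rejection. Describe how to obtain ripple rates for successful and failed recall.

Model answer. The hypothesis concerns a particular frequency class, yet the candidates are brief signals chosen only by how much of them passes a filter. The shorter an oscillation, the broader its spectrum. Part of a strong neighbouring rhythm can therefore lie within the passband, where even a perfect filter would transmit it. Once the rest is discarded, nothing shows where it came from.

The neighbour here is gamma just under 80 Hz, which is truly oscillatory and so escapes spike rejection. Counting it raises apparent ripple rates. Moreover, if gamma bursts strengthen during successful retrieval, the excess will differ between conditions, and a gamma effect could be published as a ripple effect. Whether that happens in this task has to be measured.

Since detection in the band does not locate an event's frequency, each candidate needs an independent estimate. Extract one second of unfiltered signal centred on it, apply a Stockwell transform, and take the spectrum at the maximum of the detection envelope. Look for a distinct peak from 60 to 500 Hz, because starting at 80 Hz would hide gamma even in raw data. Assign peaks below 80 Hz to gamma, 80 to under 250 Hz to ripples, and 250–500 Hz to fast ripples. Divide each count by the time analysed, and compare successful with failed recall separately for each class.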